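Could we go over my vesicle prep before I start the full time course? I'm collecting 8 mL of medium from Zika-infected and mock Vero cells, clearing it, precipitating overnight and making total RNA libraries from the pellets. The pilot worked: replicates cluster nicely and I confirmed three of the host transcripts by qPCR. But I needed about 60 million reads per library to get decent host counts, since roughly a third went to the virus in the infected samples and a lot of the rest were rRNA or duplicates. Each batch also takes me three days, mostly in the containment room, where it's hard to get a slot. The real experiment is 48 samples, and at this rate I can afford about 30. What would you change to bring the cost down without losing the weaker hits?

I'd deplete rRNA and Zika RNA at the library stage and keep your isolation, since it works. Virions precipitate with vesicles, but removing every viral read would only take infected libraries from 60 to 40 million, so rRNA and duplicates matter too.

First, downsample the pilot to 20, 30 and 40 million reads and check which weak hits survive. If unique host counts have plateaued, you can simply sequence less. Mocks should already need about a third fewer reads.

Then try a low-input kit with UMIs and rRNA removal after cDNA synthesis, such as SMARTer Stranded Total RNA-Seq Pico v3, checking compatibility with green monkey rRNA. Zika needs custom probes or Cas9 guides, worthwhile if they cost less than the reads saved. Use all the RNA you can and minimal PCR cycles. Test this on leftover pilot RNA, aiming for the same unique host counts at 25 to 30 million reads, then treat all 48 alike.

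A cheaper alternative to Zika probes is heating cleared medium, mocks included, with 1 U/mL RNase A at 56°C for 1 hour, then spinning at 3,000 g for 15 minutes and precipitating the supernatant. Heat opens flavivirus virions to digestion, while vesicles are more stable. It may cost some cargo and needs validating for Zika, so check viral RNA and your weak hits first.

To save containment slots, freeze cleared medium at -80°C and precipitate in large batches, balancing treatments and time points. Check one frozen aliquot against fresh first. Extract outside containment if your lysis step is approved for inactivation.

Get library prep and sequencing quoted separately, since one larger flow cell may close the gap. If you're still short, drop a time point before dropping replicates.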